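A shared test condition favours whatever works best near it.

Pectate lyases, which break down plant cell walls, are ranked by how much they soften leaves. Some need acid and others alkali, so a common buffer can make a powerful enzyme appear almost inert.

Likewise, the DNA repair enzyme APE1 cuts ordinary missing-base sites in its usual buffer but hardly touches those carrying a peptide. Lower the magnesium and pH, and these are cut too, though nobody knows why. Each verdict partly describes the buffer.

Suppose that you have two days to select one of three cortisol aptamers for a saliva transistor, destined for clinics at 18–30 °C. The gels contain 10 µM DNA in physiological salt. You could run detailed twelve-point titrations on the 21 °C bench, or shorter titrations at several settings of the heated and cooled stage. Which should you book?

The bench is your common buffer, and the aptamers are your enzymes or substrates. Its winner might fail in a warm clinic. You also need more than each candidate's optimum, because clinics vary.

Temperature can cancel or invert an aptamer's transistor signal, evidently a capacitance change, without abolishing binding. It probably alters how the DNA refolds. Book the stage.

1. Prepare three gels per aptamer, with nonspecific DNA controls.
2. Obtain stable blanks at 18, 21, 25 and 30 °C.
3. Titrate at each, allowing 15 minutes per addition, and record signed amplitude changes.
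4. Choose a strong responder with constant polarity, or thermostat the device away from its null.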